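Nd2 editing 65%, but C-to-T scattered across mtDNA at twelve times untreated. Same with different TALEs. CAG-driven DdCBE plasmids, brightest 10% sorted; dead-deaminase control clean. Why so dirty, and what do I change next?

Most likely you have too much editor. At high concentration, the split DddA halves reassemble without TALE binding, and CAG plus the brightest 10% selects for exactly that. Similar scatter with different TALEs and a clean dead control both fit, so further TALE redesign is unlikely to help.

1. Lower expression first. Insert a hammerhead ribozyme between the stop codon and polyadenylation signal to destabilise the mRNA, or join the halves with T2A. Either can bring the scatter close to untreated levels, and combining them lowers it further, though Nd2 editing may also fall. Cloning both halves together may need the inhibitor DddIA expressed in the bacteria.

2. While you build those, use about a quarter of the DNA and sort dim, middle and bright double positives at 48 hours. Sequence whole mtDNA from each at day seven. If background falls faster than Nd2 editing, keep the lowest useful gate.

3. If background persists, switch to HiFi-DdCBE, using T1391A or K1389A, which weaken spontaneous reassembly. If you use DddA6 or DddA11, return to the original deaminase where the target context permits. You can also shorten exposure by delivering mRNA, or replace CAG with a weaker promoter such as PGK.

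Compare conditions by the ratio of Nd2 editing to mean C-to-T frequency elsewhere, at similar time points. Restart from parental cells, because existing edits will not reliably wash out, and supply pyruvate and uridine to protect highly edited cells.

If the clean conditions give only 30 to 40%, clone and screen for higher loads. Sequence the finalists fully, since cloning can enrich variants that were rare in the pool, and keep several independent lines.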